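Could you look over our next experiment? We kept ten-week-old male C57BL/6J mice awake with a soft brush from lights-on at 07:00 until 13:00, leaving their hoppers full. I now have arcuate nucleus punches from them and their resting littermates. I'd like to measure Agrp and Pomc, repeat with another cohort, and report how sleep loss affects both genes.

A quick report could credit sleep loss with a hunger response, since such mice can shed about 5% of their weight beside full hoppers. Labs see anything from unchanged to more than doubled intake, so check yours first. Measure consumption, subtracting spillage, and compare final weights with each mouse's 13:00 average over two baseline days.

If weight drops, pair-feeding won't suffice. Add fasted littermates allowed to sleep, matched for weight loss, or supplement during brushing with diet-matched controls. If eating increases, equalize it or fast both groups, remembering that a deficit remains possible.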